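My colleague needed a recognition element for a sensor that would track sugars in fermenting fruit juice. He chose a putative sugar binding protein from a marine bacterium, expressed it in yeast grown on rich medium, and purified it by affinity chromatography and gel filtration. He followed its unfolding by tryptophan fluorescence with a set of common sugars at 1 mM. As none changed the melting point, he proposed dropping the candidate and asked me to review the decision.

Dropping it now would be premature. The protein was made in cells supplied with sugar, and neither column reliably removes a tightly held ligand. A preparation like this can look inert towards its own sugar even though, once stripped, it would be stabilised by something like 10 °C. The argument that 1 mM sugar ought to shift it anyway is sound on paper but unreliable at the bench.

My main request is that he dialyse it against four fresh lots of strongly stirred buffer and repeat the same sugar set at 1–2 mM, with 20–40 µM protein. A fall in the sugar-free melting point would suggest that something had been removed. Increases of about 2 °C or more deserve titration calorimetry, which will also give the affinity his sensor design needs.

Should the set remain blank, he can denature in 6 M guanidine hydrochloride, refold over two dialyses, filter, and rescreen once he sees a cooperative transition. Experience with this rescue is thin, and it may fail, but he would then have much better grounds for choosing another candidate.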